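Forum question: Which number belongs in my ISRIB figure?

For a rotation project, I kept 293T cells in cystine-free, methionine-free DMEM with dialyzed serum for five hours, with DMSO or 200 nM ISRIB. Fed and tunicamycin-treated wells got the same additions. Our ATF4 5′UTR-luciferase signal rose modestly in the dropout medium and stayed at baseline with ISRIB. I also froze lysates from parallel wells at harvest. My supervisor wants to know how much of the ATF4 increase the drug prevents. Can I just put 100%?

Best answer: In cells lacking cysteine and methionine, an ATF4 reporter can be fully suppressed by ISRIB while the endogenous protein is only partly reduced. The two agree after tunicamycin, but starvation gives a weaker reporter response that overstates the block. Your 100% therefore describes luciferase alone.

Thaw those lysates and blot for ATF4, keeping the bands within the linear range and correcting for loading. Work out (S − I)/(S − U) once from the bands and once from luminescence. Here S is dropout medium with DMSO, I is dropout medium with ISRIB, and U is fed cells with DMSO. Inspect the fold induction first, because the fraction becomes unstable when S − U is similar to the scatter between replicates.

Show both numbers, and give your supervisor the blot value as the answer. An intermediate band would not mean bad ISRIB, provided that the tunicamycin lanes show a block. Neither the cause nor the size of this mismatch is settled, so your own lysates are the best guide.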